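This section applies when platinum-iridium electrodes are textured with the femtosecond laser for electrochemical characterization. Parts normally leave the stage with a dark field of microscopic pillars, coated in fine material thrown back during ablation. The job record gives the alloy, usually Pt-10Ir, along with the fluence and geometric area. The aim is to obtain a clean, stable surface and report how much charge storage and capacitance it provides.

1. Image marked sites before cleaning, because damaged texture still looks intact without a reference.

2. Clean with a CO₂-snow jet, about 30° to the stage, instead of sonicating. Near 10 J/cm², one minute of ethanol sonication can detach texture as large as 5–10 µm, reducing charge storage and capacitance. Snow stabilizes similarly and removes smaller pieces, up to 2–4 µm.

3. At 2–4 J/cm², spray after lasing to retain more charge storage. Near 10 J/cm², also try simultaneous spraying, which can perform better. Measure transmitted energy, because the jet weakens the beam.

4. Revisit the marked sites and keep the mildest spray that clears nanoparticles. The sizes above rest on limited images, so measure your own.

5. Give at least three electrodes per condition 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). Include uncleaned controls, whose surfaces should change much more.

6. Compare only stable surfaces, since loose particles inflate performance. Use one cycle's ∫|I|dt and the Randles-fit capacitance, each divided by geometric area.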